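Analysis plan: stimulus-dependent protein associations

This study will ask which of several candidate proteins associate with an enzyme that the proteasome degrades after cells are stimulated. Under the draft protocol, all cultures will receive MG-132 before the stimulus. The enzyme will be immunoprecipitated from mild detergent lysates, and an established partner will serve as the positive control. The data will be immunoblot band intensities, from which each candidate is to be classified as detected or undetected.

No candidate will be classified as undetected from inhibitor-treated cultures alone. In sterol-treated SV-589 human fibroblasts, MG-132 decreases the UBIAD1 protein recovered with HMG CoA reductase, although it preserves the reductase and increases recovery of another partner, Insig-1. Whether our enzyme behaves similarly remains open. If it does, strong control bands would lend false confidence to a weak or blank candidate lane.

The data will be collected as follows.

1. Equal numbers of cells will be stimulated with and without MG-132 pretreatment. This pair provides the primary comparison.
2. Both sets will be harvested together, late enough for binding but before the unprotected enzyme has disappeared.
3. Each lysate will be precipitated with the enzyme antibody and with control IgG.
4. Inputs and precipitates will be blotted for the enzyme and every partner, with paired samples on the same membrane.
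5. The experiment will be repeated with independent cultures.

The outcome for each candidate will be its raw recovery, calculated as the band intensity in the specific precipitate minus that in the matching IgG lane. We will not judge the inhibitor's effect from the ratio of candidate to enzyme. Protecting the enzyme enlarges the denominator, which can lower the ratio even when the same amount of candidate is recovered.

Decisions will be made separately for each candidate, since partners of one protein can respond in opposite directions.

- Where too little enzyme survives without MG-132 to permit a judgment, we will first try more cells.
- Where neither condition shows the candidate despite good enzyme recovery, we will report it as undetected in both.
- Where recovery is unchanged or higher with MG-132, we will retain the drug for that candidate.
- Where recovery is reproducibly lower with MG-132, we will omit the drug and retest any earlier negatives.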